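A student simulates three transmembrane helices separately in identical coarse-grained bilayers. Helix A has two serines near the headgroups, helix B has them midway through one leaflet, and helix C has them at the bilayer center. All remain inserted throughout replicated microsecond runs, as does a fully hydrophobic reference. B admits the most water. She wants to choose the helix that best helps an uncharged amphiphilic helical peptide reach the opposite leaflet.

**Question 1. Does the water result establish that B is best?**

No. Hydration tends to peak at intermediate residue depth, while crossing generally gets easier toward the center. C's serines can lower the barrier by reducing core tail density without letting water in. Thinning can overlook this too.

**Question 2. What should she measure to decide?**

She should find the mean number of tail beads within 2.0 nm of each helix laterally and 0.5 nm of the center vertically. The largest deficit relative to the reference ranks first. Excess water over the reference, counted within 2.5 nm laterally and 2.0 nm vertically, distinguishes helices with similar deficits. If replica errors swamp the differences, she should prefer C for its depth.

**Question 3. How can she test her choice?**

She should calculate the peptide's crossing barrier with B and with C. That check matters because evidence for the ranking is limited and laboratories disagree. A lower barrier with the more tail-depleting helix would support the ranking in her system.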